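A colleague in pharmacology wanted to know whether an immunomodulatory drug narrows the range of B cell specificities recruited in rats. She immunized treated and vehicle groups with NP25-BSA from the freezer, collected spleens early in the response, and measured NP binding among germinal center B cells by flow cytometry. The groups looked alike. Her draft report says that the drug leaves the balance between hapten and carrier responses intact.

The claim is premature. So much NP per carrier gives hapten binders an avidity advantage that can nearly exclude BSA binders, leaving the drug little to narrow. She should pilot lighter conjugates in untreated rats, since mouse densities may not transfer, and stain for both NP and BSA. She needs one preparation where NP leads and another where BSA leads, with the minority clearly measurable. With each, she should compare the groups on each rat's ratio of usual leader to runner-up. True narrowing raises that ratio under both preparations.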